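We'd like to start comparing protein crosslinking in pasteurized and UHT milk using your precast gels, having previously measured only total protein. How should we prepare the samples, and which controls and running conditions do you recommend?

Run each milk reduced and non-reduced. Aggregates that disappear on reduction are disulfide-linked, while those that persist suggest other covalent crosslinks.

Skim at 3,000 g for 20 minutes at 4°C, then block free thiols with 20 mM NEM for 15 minutes at room temperature. Dilute to 1 mg/mL protein in LDS buffer, with or without 50 mM DTT, and heat at 70°C for 10 minutes.

Load 10 micrograms on a 4 to 12% Bis-Tris gel and run in MES at 200 V for about 35 minutes, without antioxidant. Keep reduced lanes apart because DTT diffuses, and stain with Coomassie.

Include raw milk, milk heated at 90°C for 10 minutes, and three batches per product. Quantify non-reduced beta-lactoglobulin monomer relative to reduced, expecting less in UHT. Record storage age, since crosslinking continues in the carton.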